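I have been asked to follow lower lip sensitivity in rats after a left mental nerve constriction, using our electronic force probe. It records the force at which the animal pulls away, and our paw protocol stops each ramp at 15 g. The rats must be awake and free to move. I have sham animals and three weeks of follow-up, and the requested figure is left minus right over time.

A reading arises when force overcomes whatever holds the rat's attention. An idle rat will investigate my probe, so I need about 12 days to train each to rear and eat biscuit continuously from my fingers, removing it upon snatching. That exposes the chin, but feeding rats tolerate roughly 16–32 g with filaments. Stopping at 15 g would mostly record my own cutoff.

I will allow ramps to 40 g and flag nonresponses. Those forces may not transfer exactly to this tip, so three baselines must confirm the range. After an approved overnight fast, I will press perpendicular to the skin, off the midline, counting only flinches or fast withdrawals.

The requested subtraction could also mislead. The uninjured side's threshold can roughly double while the injured side stays put, mimicking hypersensitivity. Evidence for this is thin, so I will check by plotting each side against its own baseline and shams, with fasting and rewards constant. Only a fall on the left will support hypersensitivity.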